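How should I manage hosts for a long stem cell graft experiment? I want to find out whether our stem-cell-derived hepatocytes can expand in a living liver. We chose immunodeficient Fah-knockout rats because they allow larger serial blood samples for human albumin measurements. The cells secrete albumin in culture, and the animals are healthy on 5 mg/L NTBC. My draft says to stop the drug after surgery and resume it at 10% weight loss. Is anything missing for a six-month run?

Best answer: Replace that weight rule with dated bottle changes. A rat can have severe liver damage before the scale shows much, and stopping NTBC typically kills in about a week and a half. You could lose most hosts before learning anything about your cells.

Starting a week before surgery, alternate 7 days on 0.2 mg/L with 4 days on 5 mg/L, and continue throughout. The low dose still kills if given continuously, and even nine-day stretches can cost about half the animals. Rescue early for weight loss or illness, but never postpone rescue because a rat seems fine.

Give retrorsine, 30 mg/kg intraperitoneally, two weeks before portal vein delivery so that host hepatocytes cannot outgrow the graft.

The supporting evidence is limited and does not isolate timing from dose or retrorsine. Check survival, ALT, AST, and fibrosis over repeated cycles in a few ungrafted rats before fixing your schedule. Your cells may also expand differently from primary hepatocytes, so include those as a positive control at 2.5 million per rat.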